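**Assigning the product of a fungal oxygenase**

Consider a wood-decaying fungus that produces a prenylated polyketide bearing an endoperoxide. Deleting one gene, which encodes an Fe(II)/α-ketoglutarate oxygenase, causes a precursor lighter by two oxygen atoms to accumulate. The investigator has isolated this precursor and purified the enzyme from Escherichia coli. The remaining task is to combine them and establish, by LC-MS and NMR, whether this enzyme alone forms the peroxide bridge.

The first assay should depend on iron retained during a chelator-free purification. The customary supplement of 50–100 µM Fe(II) far exceeds what the protein binds, and the excess can rearrange a peroxide into an isomer. Mass spectrometry then appears to confirm success, while NMR points to the wrong function.

Incubate about 10 µM enzyme and 250 µM precursor with 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl (pH 7.5) at 30 °C, sampling up to 2.5 hours. Reserve 100 µM FeSO₄ for a parallel reaction. Separate controls receive 1 mM EDTA or omit α-ketoglutarate. Avoid acid when quenching.

Compare peaks 31.990 Da above the precursor with the fungal metabolite. One that supplants another upon iron addition is a suspected artifact. This interpretation has little direct testing and should be checked by exposing the original product to Fe(II) and ascorbate without enzyme. Scale up the preserving condition for NMR and hydrogenolysis.

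Protein that purifies without metal may be given up to about one equivalent. Where supplementation leaves the products unchanged, it can be used routinely.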